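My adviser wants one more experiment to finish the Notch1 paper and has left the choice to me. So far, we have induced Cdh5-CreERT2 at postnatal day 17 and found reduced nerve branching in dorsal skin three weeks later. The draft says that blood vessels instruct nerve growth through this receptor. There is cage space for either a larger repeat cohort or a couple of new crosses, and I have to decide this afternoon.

I should delete Notch1 with drivers that separate endothelium from perineurium. These nerve sheath cells are VE-cadherin-positive, our line recombines them too, and receptor deletion in them can reshape branching. Support for that comes from just one other receptor, but a bigger cohort would leave the possibility open.

One cross will use an endothelial driver whose reporter I verify is absent from sheaths. The other will use Krt19-CreERT, comparing labeled nerves with labeled controls at matched hair stages. Its patchy deletion means no effect proves little. Until then, our draft can claim only "Cdh5-expressing cells."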